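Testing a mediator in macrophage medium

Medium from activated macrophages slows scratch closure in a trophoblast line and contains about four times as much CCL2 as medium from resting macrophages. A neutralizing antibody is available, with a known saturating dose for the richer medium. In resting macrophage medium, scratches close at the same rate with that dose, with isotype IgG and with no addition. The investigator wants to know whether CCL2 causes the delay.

Use the saturating dose. Complete blockade can conceal a rescue when cells need a baseline amount of the factor, because it replaces a harmful excess with a shortage. Here, full blockade leaves control closure unchanged, so there is no such requirement to protect.

Run antibody and matched isotype in both media, and repeat with independent batches. If the antibody brings closure in activated medium toward that in resting medium with isotype, CCL2 contributes to the delay. If closure stays slow, removing CCL2 alone is insufficient, and other mediators deserve attention.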